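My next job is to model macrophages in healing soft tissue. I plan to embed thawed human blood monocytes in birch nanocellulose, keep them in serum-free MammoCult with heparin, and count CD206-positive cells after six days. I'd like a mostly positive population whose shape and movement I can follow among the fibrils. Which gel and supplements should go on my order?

I can't choose on softness alone, because the gel can supply the stimulus. Phosphorylated nanocellulose turns most such monocytes CD206-positive without added cytokines, rivaling M-CSF plus IL-4 on plastic. Equally soft carboxylated and sulfated versions seem less effective, and plain gel adds nothing over plastic. I don't need conventional M2a cells, so M2-like will do. I'll order phosphorylated gel and test it against plastic with and without cytokines, donor by donor. If enough cells survive and CD206 clearly exceeds the untreated control while nearing the treated one, I'll leave cytokines out.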